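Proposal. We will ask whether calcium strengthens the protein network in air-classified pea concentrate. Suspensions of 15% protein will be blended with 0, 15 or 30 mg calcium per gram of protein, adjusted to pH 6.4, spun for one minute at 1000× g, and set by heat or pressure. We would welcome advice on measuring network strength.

Review. Acidification by calcium chloride is the usual worry, but your common pH takes care of it. My concern is that the treatments may alter the specimens' structure as well as the property under study. A measurement sensitive to both will credit the whole difference to that property. A wheat leaf's underside, for instance, can look wetter by reflectance than its top, probably because structure or composition also affects the light.

The obvious test here, compression hardness, responds to holes. Calcium can weakly gel your suspension, so that air survives the spin. Heat then merges the bubbles, whereas pressure shrinks them. The heated calcium gels may therefore test soft, and you would report network damage when voids are probably contributing.

Pair compression with the storage modulus, G′, which voids generally affect less. Measure it at 1 rad/s within the linear strain range, using a roughened plate, and photograph cut faces from every treatment. Suspect defects if hardness falls while G′ holds and voids grow. Propose a weaker network only if both measures fall without visible voids.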